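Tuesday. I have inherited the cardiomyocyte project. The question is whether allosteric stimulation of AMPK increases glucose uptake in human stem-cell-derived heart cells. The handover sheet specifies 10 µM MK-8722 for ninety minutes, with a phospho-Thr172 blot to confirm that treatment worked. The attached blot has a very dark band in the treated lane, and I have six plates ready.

That dark band bothers me. This much MK-8722 can depress respiration, so extra uptake might come from energy stress, which I would wrongly credit to allosteric binding. Thr172 alone cannot prove that, but it is reason to look.

I'll spend one plate on a ninety-minute series from 0.1 to 10 µM in uptake medium, plus vehicle and phenformin. I want the first dose where phospho-ACC and phospho-raptor are strong and Thr172 has barely moved. The uptake plates get that dose. My guess is 1 µM or below, but heart cells need their own check.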